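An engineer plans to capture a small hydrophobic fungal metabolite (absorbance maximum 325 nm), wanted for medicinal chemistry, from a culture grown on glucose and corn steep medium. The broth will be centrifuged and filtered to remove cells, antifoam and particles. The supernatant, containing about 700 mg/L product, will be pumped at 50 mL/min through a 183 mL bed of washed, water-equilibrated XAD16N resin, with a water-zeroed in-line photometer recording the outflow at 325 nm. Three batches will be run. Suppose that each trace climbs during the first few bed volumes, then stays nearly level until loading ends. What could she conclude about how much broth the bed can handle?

I first ask what an ultraviolet breakthrough curve relies on. It works for clean feeds in which the product is the main absorber and the detector stays in range. Corn steep broth is different, being rich in phenolics, browning products and fungal pigments that absorb at 325 nm. Filtration leaves these dissolved, many pass through XAD16N, and zeroing on water does not subtract them.

An early climb is just what I would expect as that material displaces the water in the bed. Could product still show on top? It would need to add a discernible signal, but undiluted broth could easily give several absorbance units per centimetre, near or beyond the detector's limit. Gradual leakage could then be invisible, and it is plausible at about 16 bed volumes per hour, with under four minutes of contact.

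I would conclude that these traces do not establish capacity. The plateau most likely reflects broth background, so it shows neither early saturation nor continued complete capture, however well the three batches agree. She should collect outflow fractions, measure product by HPLC against the feed, and set the loading limit at a chosen breakthrough, such as 5% or 35 mg/L.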